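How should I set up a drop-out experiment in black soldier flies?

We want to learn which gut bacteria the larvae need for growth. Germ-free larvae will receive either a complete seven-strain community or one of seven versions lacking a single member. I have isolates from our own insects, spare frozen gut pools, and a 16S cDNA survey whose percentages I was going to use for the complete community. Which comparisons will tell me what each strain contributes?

Best answer: Compare each drop-out with the complete community, but first make sure that community is a healthy baseline. Your cDNA reads reflect ribosome content, which differs among taxa and growth states. Used as cell proportions, they may oversupply the top strain or promote another to first place. Such a mixture can be worse than having no bacteria. Removing the oversupplied strain might then improve growth, and you would label an ordinary resident harmful.

Extract DNA from the spare pools by bead beating and repeat the survey. Give each strain a share equal to its genus's mean DNA abundance divided by the total for the seven. If this lifts the leader far beyond its surveyed range, add members. Bring the cultures to equal viable density in nutrient-free buffer and combine volumes by share.

Evidence for DNA recipes is limited and labs report mixed outcomes, so pilot yours beside natural-community and germ-free controls, with dishes as replicates. Begin the omissions once survival and weight resemble those with the natural community, and keep both controls in that experiment.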